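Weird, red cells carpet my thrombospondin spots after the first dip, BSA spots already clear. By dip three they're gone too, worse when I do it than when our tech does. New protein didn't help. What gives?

Your dips are most likely stripping off real but weak binding. The BSA spots clearing while thrombospondin stays covered suggests specific adhesion, and the difference between you and your tech points to mechanics. Each pass through the liquid surface drags a meniscus over the cells, which pulls far harder than gentle rinsing under liquid.

I would work through these in order:

- Replace dipping with submerged washing. Add warm medium slowly at the edge and withdraw from the opposite side, always leaving the spots covered. Use a fixed volume and number of exchanges, set by the minimum that clears BSA.
- Check the wash buffer. Thrombospondin's conformation depends on calcium, so plain PBS could weaken binding with each dip. Keep 1 to 2 mM calcium in HEPES-buffered saline for coating and washing, and match the binding medium's pH and temperature.
- If gentle washing still fails, the coat itself may be lifting, which new protein wouldn't fix. Try about 50 µg/mL overnight at 4°C in a humid box, on untreated or high-binding polystyrene.

To tell these apart, use one cell suspension on matched dishes and compare dipping with submerged washing, each in your current buffer and the calcium buffer. Photograph the same marked fields after every wash. Rescue by submerged washing implicates the meniscus, while rescue by buffer implicates the chemistry. Then have your tech repeat the best condition to see whether your counts agree.

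If you still differ, let gravity wash for you. Fill and seal the chamber without bubbles, invert it for 15 to 20 minutes, and count what stays attached. A flow chamber at around 0.5 to 1 dyn/cm² is the better option if you need adhesion strength.

Since BSA is already clear after one dip, you may simply be finished at that point. Fix straight away in 2% glutaraldehyde, keeping the spots wet, and lower the hematocrit if the carpet is too dense to count.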